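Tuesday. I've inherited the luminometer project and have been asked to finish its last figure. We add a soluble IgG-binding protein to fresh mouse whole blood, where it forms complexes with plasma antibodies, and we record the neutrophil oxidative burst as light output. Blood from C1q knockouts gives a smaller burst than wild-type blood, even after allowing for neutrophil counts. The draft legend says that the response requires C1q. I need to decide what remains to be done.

First I must add one batch of polyclonal IgG to blood from both genotypes before stimulation, and see whether the difference survives. At present, each sample builds its stimulus from its own antibodies. Mice that never had C1q may supply poorer ingredients, which could account for the entire deficit. Normalising to total IgG won't help me, because equal totals can conceal different subclasses.

I'll save plasma for subclass measurements, then split each bleed four ways, into protein or buffer, with or without added IgG. I have no validated concentration for this assay, so I'll titrate it and check that IgG alone produces no burst. Then I'll integrate each complete curve, subtract its matching buffer control, and estimate the genotype gap with a confidence interval, treating mice as the replicates.

If the gap holds, C1q looks more convincing, and I'll try acute blockade in wild-type blood. If it closes, I'll write "not required under these conditions" and use a submaximal stimulus to look for a masked contribution. Rescue alone won't prove that the knockout's antibodies were abnormal.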